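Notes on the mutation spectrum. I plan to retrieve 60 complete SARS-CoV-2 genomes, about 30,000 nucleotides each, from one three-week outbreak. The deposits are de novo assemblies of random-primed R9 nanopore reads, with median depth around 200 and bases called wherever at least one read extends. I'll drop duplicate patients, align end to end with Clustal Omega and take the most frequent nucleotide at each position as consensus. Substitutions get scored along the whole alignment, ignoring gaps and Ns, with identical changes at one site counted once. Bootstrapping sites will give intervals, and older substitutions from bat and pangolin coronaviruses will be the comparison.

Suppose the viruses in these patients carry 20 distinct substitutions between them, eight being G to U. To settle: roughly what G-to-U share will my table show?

Let's start with what counting differences from a consensus assumes. It suits finished sequences divergent enough that real changes greatly outnumber errors. We have only 20 real changes in 1.8 million bases, so one false substitution per 90,000 bases would match our whole signal.

Does depth 200 protect us? In the interior it mostly does, although some systematic R9 errors survive. But random-primed coverage tapers at the genome ends, and we accept bases supported by one read. There we inherit raw substitution errors of a few percent, plus any untrimmed adapter. Clustal Omega can also force ragged ends into mismatches, which ignoring gaps and Ns won't remove.

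As a rough estimate, let's give each genome 30 to 100 poorly supported bases with 3% substitution error. Across 60 genomes, that makes 50 to 180 false calls. Counting identical changes once helps only partly, because scattered errors often differ. If we keep 100, and about one in twelve is G to U, we get 16 out of 120, or 13%. Bootstrapping simply resamples those errors, and the deeply diverged bat and pangolin comparison is far less affected by them.

So we should expect roughly 10 to 20% G to U, well below the true 40%, with the exact figure depending on the ends. We should plot substitutions by position, mask the outer 100 to 200 bases and anything below about 20-fold depth, and check the remaining variants against reads where available. The share should then move back towards eight in twenty.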